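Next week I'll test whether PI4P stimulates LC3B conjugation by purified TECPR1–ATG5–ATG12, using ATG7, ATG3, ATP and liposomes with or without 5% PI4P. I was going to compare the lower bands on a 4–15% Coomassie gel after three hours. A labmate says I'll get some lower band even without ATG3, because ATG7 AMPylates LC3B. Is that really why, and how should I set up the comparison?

AMPylation is possible but hasn't been shown directly. What is known is that a soluble form, requiring ATG7 and ATP, runs with LC3B-II and inflates apparent lipidation. Include a no-ATG3 control for each liposome type, since omitting ATP removes both products. Pellet the liposomes before adding sample buffer, remove all the supernatant and load equal proportions of both fractions. Calculate 100 × fast pellet band / all LC3B in both fractions, and subtract the matching no-ATG3 percentage. Judge stimulation by comparing these corrected values with and without PI4P.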